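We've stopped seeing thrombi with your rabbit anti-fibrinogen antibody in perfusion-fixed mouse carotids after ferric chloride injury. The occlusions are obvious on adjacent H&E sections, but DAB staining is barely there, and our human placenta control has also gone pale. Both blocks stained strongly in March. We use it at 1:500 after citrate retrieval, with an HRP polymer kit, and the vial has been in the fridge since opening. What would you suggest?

The likeliest cause is a reagent that has deteriorated since March, either the antibody or the detection kit. Your placenta has faded too, so the carotid preparation is unlikely to be responsible.

One run on freshly cut placenta should locate the problem. Make new citrate buffer and DAB, and include our antibody at 1:500 and 1:100, another reliable rabbit primary, and a no-primary control.

If the other primary works and ours stays pale or only stains at 1:100, the vial has probably lost activity. Replace it, and follow the datasheet for storage, using single-use aliquots if freezing is recommended.

If both primaries are weak, suspect the polymer or DAB substrate. Mix a drop of polymer with working DAB, which should brown promptly. If it doesn't, replace the substrate first, then the polymer. Also check for azide in your wash buffer, since it inhibits HRP. If detection is sound, confirm that retrieval is at pH 6.0 and holds 95 to 100°C for about 20 minutes.

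If 1:500 works again, the culprit was old solutions or stored sections, which lose antigenicity much faster than blocks.

Save your carotid sections until the placenta stains strongly. If the results point to our antibody, send us the lot number, opening date and images from March and now so we can investigate.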